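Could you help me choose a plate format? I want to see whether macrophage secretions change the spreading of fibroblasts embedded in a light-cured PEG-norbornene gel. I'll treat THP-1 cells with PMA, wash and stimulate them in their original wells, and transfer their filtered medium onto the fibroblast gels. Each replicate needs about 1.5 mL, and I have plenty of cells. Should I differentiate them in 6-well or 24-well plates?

Choose by the volume you need. Differentiating THP-1 cells on plastic can lead to poor survival when they are then harvested and cured inside a PEG gel, although labs differ on this and anyone embedding them should check. Only medium reaches your gels, so your macrophages face neither step and can be prepared as usual.

A 6-well plate takes about 2 mL per well, enough for one replicate, whereas a 24-well plate would require pooling. Use the 6-well plates, and include identically treated cell-free medium as a control.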